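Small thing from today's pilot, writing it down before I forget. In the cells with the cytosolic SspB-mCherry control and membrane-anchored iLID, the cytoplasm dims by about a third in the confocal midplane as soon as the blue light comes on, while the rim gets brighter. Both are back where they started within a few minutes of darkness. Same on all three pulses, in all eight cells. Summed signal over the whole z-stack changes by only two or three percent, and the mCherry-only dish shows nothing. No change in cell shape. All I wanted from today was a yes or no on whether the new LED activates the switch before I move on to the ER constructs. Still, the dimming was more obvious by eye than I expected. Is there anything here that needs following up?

Nothing needs following up, and your answer is yes: the LED activates the switch. The cytoplasm dims because SspB-mCherry leaves it to bind iLID at the membrane, and losing a third is quite reasonable for good recruitment. The nearly constant summed signal shows that the protein is simply moving, while recovery within minutes on every pulse is normal iLID behaviour.

Go ahead with the ER constructs, using today's LED power, distance and pulse length as your starting point. Expect recruitment to look different there, with puncta or patches growing at the cell surface, most easily seen at the bottom of the cell.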